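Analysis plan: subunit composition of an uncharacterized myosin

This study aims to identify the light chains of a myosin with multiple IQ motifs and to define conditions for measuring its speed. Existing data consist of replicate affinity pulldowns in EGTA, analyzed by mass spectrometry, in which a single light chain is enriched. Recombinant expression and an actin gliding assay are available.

Enrichment will be interpreted as resistance to washing. It cannot exclude calmodulin, which may be lost in EGTA although it occupies most sites on the functional motor in that buffer.

Candidates will come from parallel pulldowns in 1 mM EGTA and 1 mM calcium, each compared with IQ-deleted bait. Calmodulin will advance automatically, be coexpressed with the enriched chain, and be added during purification.

The primary analysis will examine EGTA gliding speed as each chain is titrated alone and with the other. For calmodulin concentrations C of 0–10 µM, we will fit v = v0 + (vmax − v0)C/(EC50 + C), with v0 the unsupplemented speed. An increase will suggest vacancies. Reduced rescue in mixtures will suggest competition, in which case the enriched chain will be provided only by coexpression and calmodulin kept saturating. Supplements will be dropped if occupancy is complete and titrations are flat.

Because this behavior is not established across myosins, composition claims will also require the chain ratio after actin cosedimentation, the complex's mass, and IQ-dependent cellular recruitment.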